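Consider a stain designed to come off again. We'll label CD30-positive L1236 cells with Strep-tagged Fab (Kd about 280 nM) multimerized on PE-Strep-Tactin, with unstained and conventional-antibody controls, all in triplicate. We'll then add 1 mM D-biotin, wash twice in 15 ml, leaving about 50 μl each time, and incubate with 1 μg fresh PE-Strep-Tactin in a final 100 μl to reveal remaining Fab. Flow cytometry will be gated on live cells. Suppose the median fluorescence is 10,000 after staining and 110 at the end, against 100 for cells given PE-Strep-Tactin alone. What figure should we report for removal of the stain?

Let's first subtract the background. We start with 10,000 minus 100, or 9,900, and finish with 110 minus 100, or 10. That leaves about 0.1% of the specific signal.

Could leftover biotin block our fresh probe and hide Fab? Each wash dilutes 50 μl into 15 ml, about 300-fold, so two take us from 1 mM to roughly 11 nM. Our last 50 μl then holds about 0.6 pmol. One microgram of probe supplies roughly 13 to 75 pmol of binding sites, depending on whether the mass includes PE. Even if every biotin molecule binds, we lose at most about 4% of the sites. We would need over twenty times more carryover to saturate the probe, so blocking cannot reasonably explain the result.

Might Fab fall off before we detect it? With a Kd of 280 nM, we expect monomers to leave readily once biotin breaks up the multimers, and the large washes discourage rebinding. That is the very removal we want to measure. Substantial Fab remaining on the surface would capture fresh probe, although very sparse molecules could be detected less efficiently. Any original PE retained, even inside the cells, would also count towards the final reading.

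We should report about 99.9% removal of the background-corrected staining signal, with re-probed cells essentially at background. The ten-unit residual may be within measurement noise, so the last decimal is approximate, but the result supports practically complete removal.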